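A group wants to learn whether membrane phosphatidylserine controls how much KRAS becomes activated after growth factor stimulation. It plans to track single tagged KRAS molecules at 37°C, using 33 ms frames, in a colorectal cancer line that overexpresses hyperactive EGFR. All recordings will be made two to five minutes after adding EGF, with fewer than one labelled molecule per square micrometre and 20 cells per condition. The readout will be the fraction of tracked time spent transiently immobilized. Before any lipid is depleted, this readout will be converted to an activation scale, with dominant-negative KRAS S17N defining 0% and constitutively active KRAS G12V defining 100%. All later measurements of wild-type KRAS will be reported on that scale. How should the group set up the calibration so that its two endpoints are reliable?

The scale is meaningful only if immobilization is low for inactive KRAS and high for active KRAS. The obvious calibration is to record both mutants exactly as wild type will be recorded, two to five minutes after EGF.

The imaging gives little reason to doubt that choice. Sparse labelling limits tracking errors, and although 33 ms frames miss very brief arrests, that limit applies to every construct. Twenty cells is reasonable if they span independent days and uncertainty is calculated across cells rather than tracks.

G12V is largely GTP-bound without stimulation, but its immobilization could still depend on partners assembled after EGF. Recording it in the stimulated window therefore gives the appropriate upper reference.

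S17N is harder to trust. It is dominant negative because it binds nucleotide poorly and holds on to exchange factors such as SOS. EGF recruits SOS to activated receptors, which should be abundant in this line. S17N could therefore stall on receptor-bound SOS while remaining inactive, and tracking would count those pauses as activation, although results on such trapping differ between labs. That would raise the zero, compress the scale and possibly make wild-type values negative. Simply omitting EGF might not remove the risk, because hyperactive EGFR may signal without added ligand.

The group should therefore define 0% with S17N in serum-starved, EGFR-inhibited cells without EGF, and 100% with G12V two to five minutes after EGF, keeping starvation, tag, expression and analysis matched. S17N is expected to immobilize less under inhibition than after stimulation. Confidence in that direction is moderate, and the size of the difference cannot be predicted.

Two precautions are warranted. First, before fixing the scale, compare S17N and wild type under both inhibition and stimulation. The inhibited values should agree and lie well below G12V. If S17N remains high, it is unsuitable, and inhibited wild type should supply the zero.

Second, check the scale against a KRAS-GTP pull-down with and without phosphatidylserine depletion, including G12V. The lipid helps anchor and cluster KRAS, so its loss could change immobilization without changing GTP loading. In that event, the results should be reported as immobilization rather than percent activation.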